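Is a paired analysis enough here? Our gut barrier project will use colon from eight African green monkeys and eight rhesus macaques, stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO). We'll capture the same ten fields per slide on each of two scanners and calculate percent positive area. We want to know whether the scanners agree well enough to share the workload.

Best answer: Two species on one staining scale made me pause. When something incidental raises a score, the group with more of it can be wrongly singled out. Healthy green monkeys carry more colonic LPS and MPO than healthy rhesus, despite intact epithelium and almost no LPS in distant nodes, so ranking their barriers by these stains would mislead.

That error requires setting one animal against another, though, and you are setting each field against itself. Whatever a green monkey's colon contains, both scanners see it.

So go ahead with the paired analysis. For each marker, average the fields per animal, plot the difference between scanners against their mean, and report the bias and limits of agreement.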